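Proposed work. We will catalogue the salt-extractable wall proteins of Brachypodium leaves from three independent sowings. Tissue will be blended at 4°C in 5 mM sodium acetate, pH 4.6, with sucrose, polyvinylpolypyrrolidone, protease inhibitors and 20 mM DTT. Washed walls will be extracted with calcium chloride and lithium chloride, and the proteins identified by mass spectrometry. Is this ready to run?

Review. I paused over the use of a thiol protectant in acid, where very little of it is in its reactive form. If broken tissue supplies enough oxidizing enzymes and suitable substrates, oxidation can outrun such weak protection, and its products attach to proteins. That is probably why mature Marchantia gives nearly black extracts in this buffer, and why it needs TCEP, an acid-tolerant reductant, before grinding.

However, the trouble requires a tissue that browns under these conditions, and yours is Brachypodium leaf, which is known to extract cleanly. Its total phenolic content is similar to that of mature Marchantia, but that figure does not predict browning.

I recommend running the plan with the buffer as written. Wash the walls thoroughly, extract twice with 0.2 M calcium chloride and twice with 2 M lithium chloride, then pool and desalt.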